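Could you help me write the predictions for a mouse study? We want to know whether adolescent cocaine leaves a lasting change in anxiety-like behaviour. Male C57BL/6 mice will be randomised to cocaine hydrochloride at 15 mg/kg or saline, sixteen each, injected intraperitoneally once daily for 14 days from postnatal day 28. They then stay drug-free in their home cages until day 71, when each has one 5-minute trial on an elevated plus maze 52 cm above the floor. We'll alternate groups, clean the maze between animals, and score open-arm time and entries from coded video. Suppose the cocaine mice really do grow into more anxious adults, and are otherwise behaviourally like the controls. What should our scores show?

Let's start with the cocaine and follow its effect through to the score. The last injection falls on day 41, leaving 30 days before testing. Cocaine and its metabolites clear within days, and acute withdrawal should be long over, so what reaches the maze is the lasting change we have supposed. Injection stress travels along too, but both groups get it.

Next, that anxiety has to become a choice of arm. Each mouse has 300 seconds to divide among open arms, closed arms and centre. Time withheld from the open arms goes to the other two, so we score the centre separately and use a consistent four-paw entry rule. Could we lose entries simply because a mouse moves less? That would need a locomotor difference, which our premise excludes, and closed-arm entries give us a check.

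Finally, the choice becomes a number, and we could lose the difference against a floor. Controls would have to avoid the open arms almost completely for that to happen. C57BL/6 mice prefer the closed arms, but on a first trial under modest lighting they usually explore enough to leave room for a decrease.

So we predict that cocaine mice will spend less time in the open arms and make fewer open-arm entries than saline mice, with open entries also forming a smaller percentage of the total. Closed-arm time should generally rise, while closed-arm entries stay broadly similar. Total entries may dip slightly through the missing open entries. The premise gives us that direction, though not the size.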